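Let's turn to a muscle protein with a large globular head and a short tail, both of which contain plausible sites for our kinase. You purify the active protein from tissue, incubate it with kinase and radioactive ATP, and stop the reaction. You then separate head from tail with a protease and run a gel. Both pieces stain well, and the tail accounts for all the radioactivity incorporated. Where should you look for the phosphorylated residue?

Look in the tail. You would hesitate if the head had been made separately in bacteria, because a misfolded fragment can stay blank while a shorter piece of it labels well. Then you would test nested pieces before dismissing its conserved sites. But notice the order of events here. The kinase met the whole, active protein, and the cutting came afterward. No badly folded fragment was ever in the reaction. So map the tail site by mass spectrometry, replace it with alanine, and check that labeling falls.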